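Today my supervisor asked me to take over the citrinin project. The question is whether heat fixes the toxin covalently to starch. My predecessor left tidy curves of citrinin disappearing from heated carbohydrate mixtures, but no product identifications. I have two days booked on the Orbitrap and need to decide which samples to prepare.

Those curves cannot answer the question, since breakdown also lowers citrinin. I need to see products containing both toxin and sugar.

My first instinct is methyl glucoside, to avoid a digestion. But it can use up citrinin and leave no recognizable conjugate, so an empty chromatogram would settle nothing. I'll use soluble starch, 100 mg per vial, dampened, dosed with 200 µg citrinin and dried overnight. After an hour at 140 °C, each vial gets 2 mL water and 100 µL thermostable α-amylase for half an hour at 95 °C, then an acetonitrile cleanup.

What should I extract from the scans? Simple condensation predicts an ester that hardly shows up. Taking away CO₂ as well as water gives me 369.1544 for the protonated glucose product and 531.2072 for the disaccharide.

I'll accept isomers within 5 ppm that run before citrinin, more than double my digested blank, and never appear with toxin alone. This chemistry is not well established, so I'll also heat citrinin with ordinary and ¹³C₆-glucose and look for a 6.020 Da shift.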